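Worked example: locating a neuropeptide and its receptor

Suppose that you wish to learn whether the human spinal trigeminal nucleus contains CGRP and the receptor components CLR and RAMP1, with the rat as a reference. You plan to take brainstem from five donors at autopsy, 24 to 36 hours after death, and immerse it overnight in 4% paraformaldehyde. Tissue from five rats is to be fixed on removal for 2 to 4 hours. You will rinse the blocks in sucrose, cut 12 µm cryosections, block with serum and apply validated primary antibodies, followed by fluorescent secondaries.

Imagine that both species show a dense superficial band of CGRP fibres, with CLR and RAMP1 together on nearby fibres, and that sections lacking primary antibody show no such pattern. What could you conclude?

The biggest difference between your samples is timing: the human tissue waits 24 to 36 hours, whereas the rat tissue waits minutes. Some peptide and receptor will degrade, although CGRP stored in vesicles is relatively protected. Such loss would weaken or blur staining. It would hardly create a dense, fibrous band matching that in promptly fixed rat tissue.

Fixative penetrates roughly a few millimetres overnight and cross-links more slowly, so the centre of a thick human block could be underfixed. This nucleus lies fairly near the surface, however, and your preserved fibres suggest that fixation was adequate. Human lipofuscin can also fluoresce brightly, but it forms granules, mainly in cell bodies, and would appear in your sections lacking primary antibody.

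With validated antibodies, you can conclude that the human spinal trigeminal nucleus contains CGRP, CLR and RAMP1, in an arrangement broadly like the rat's. CLR and RAMP1 together near CGRP fibres support the presence of CGRP receptors positioned for local signalling. The staining does not itself demonstrate functional receptors, and the different handling means you should not read brightness as a species difference in abundance.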